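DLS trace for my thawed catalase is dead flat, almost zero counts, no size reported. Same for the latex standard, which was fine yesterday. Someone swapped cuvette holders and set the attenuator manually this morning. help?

My best bet is that the attenuator has been left at a setting that blocks nearly all the light. With the latex failing too, the problem is almost certainly the setup, so this tells you nothing about your catalase yet.

Put the attenuator back on automatic, along with the measurement position if that is adjustable, and rerun the latex. Loading yesterday's method is the easiest way, but check that the manual override has really cleared. If you have to set it by hand, copy the value from yesterday's good record. The numbering can be counterintuitive: on a Zetasizer, 11 is full transmission and 0 blocks the beam. You should get roughly a few hundred kcps, a smooth correlation decay and yesterday's size.

If counts stay near zero, suspect the holder. It may be unseated, turned so that it blocks the beam, or made for a different cuvette height. Reseat it or refit the original, then check that the cuvette is pushed fully down with its clear faces in the light path and that the cell type in the software matches. About 1 mL in a standard cuvette normally covers the beam.

The live count rate separates these quickly. With the latex in, reduce the attenuation one step at a time. Counts that climb steeply point to the attenuator, while little or no response means the light is blocked or the laser is off. In that case, check that the lid closes fully, since the swap may have left an interlock open, and restart the instrument and software. If fresh latex in the original holder still gives nothing, call the instrument manager or service engineer, and leave the optics alone.

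Meanwhile, keep the catalase on ice rather than refreezing it. Once the latex reads correctly, run it on automatic attenuation, since protein usually needs much more light than the standard. Intact catalase should be around 10 to 12 nm in diameter.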